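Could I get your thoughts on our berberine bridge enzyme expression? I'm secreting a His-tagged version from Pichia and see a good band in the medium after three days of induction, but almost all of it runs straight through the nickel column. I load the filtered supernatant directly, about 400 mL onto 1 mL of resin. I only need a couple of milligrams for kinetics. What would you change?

Exchange the buffer before loading. Pichia medium is usually at pH 6 or below, where His tags bind poorly, and it contains components that compete for or strip nickel. Your 1 mL of resin is plenty.

1. Concentrate to about 40 mL on a 10 or 30 kDa membrane, then dialyze into 50 mM sodium phosphate, 300 mM NaCl, pH 8. As a shortcut, adjust the supernatant to pH 7.5 to 8, stand it cold for 30 minutes and filter off the precipitate, ideally using a strip-resistant resin afterward.
2. Bind to fresh resin in batch for two hours at 4 °C without imidazole. Wash with 10 to 20 mM, elute with 250 mM and desalt.
3. If it still runs through, do an anti-His blot. No signal suggests a clipped tag or a host protein, so check activity. A positive band that binds only in 8 M urea means the tag is buried.
4. For either tag problem, use hydrophobic interaction followed by anion exchange, which should supply enough without recloning.

Try a desalted 2 mL sample on 50 µL of resin first, and keep any old flow-through, since you can reload it. Concentrated enzyme should be yellow from its covalent flavin, which helps you follow it.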